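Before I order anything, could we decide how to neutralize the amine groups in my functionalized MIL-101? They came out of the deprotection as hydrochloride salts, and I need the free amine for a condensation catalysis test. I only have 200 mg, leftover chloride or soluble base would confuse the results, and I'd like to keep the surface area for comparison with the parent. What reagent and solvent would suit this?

I'd use triethylamine in dry methanol, which is gentle on MIL-101(Cr) and dissolves the resulting hydrochloride. Try 20 mg first.

For the rest, shake with 10 mL of 0.2 M base for an hour at room temperature, centrifuge, and repeat twice. Wash with methanol until the washes give no cloudiness with acidified silver nitrate, then twice more. Dry under vacuum at about 80 °C, avoiding acetone, which can condense with primary amines.

Check for retained triethylamine by digestion NMR and for chloride by EDS, remembering that some may be framework counterion. If base persists, switch to diisopropylethylamine, which coordinates less readily. Avoid alkali hydroxides, which can cost you surface area.

Treat some parent identically as your catalytic blank and surface area reference.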